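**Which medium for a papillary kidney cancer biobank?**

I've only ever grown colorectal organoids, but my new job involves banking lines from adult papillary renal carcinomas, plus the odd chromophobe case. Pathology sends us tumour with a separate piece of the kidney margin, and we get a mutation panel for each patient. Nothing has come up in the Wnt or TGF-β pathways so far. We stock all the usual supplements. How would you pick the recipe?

**Best answer**

Most people would start from the panel, see unmutated Wnt and TGF-β pathways, and add R-spondin1 and A83-01. In kidney, that can backfire. Both support the normal tubular cells hiding in your specimen, while adult renal carcinomas generally form organoids without them. You could end up banking healthy epithelium. Genetics misleads about EGF too: clear cell tumours make their own EGFR ligands and still usually need it added.

So begin with 50 ng/mL EGF and neither of the other two. Evidence is thin for less common subtypes, so check yours directly.

Make a rich medium and a series with one supplement missing from each. Put equal numbers of cells from several tumours into all of them, and do the same with the margins. Two weeks later, normalise every count to its own rich control. The omissions you want leave the tumour near 100% and looking unchanged, but set the margin back.

Run those omissions together for several passages, and make sure histology, mutations and copy number match the patient's tumour before freezing stocks.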